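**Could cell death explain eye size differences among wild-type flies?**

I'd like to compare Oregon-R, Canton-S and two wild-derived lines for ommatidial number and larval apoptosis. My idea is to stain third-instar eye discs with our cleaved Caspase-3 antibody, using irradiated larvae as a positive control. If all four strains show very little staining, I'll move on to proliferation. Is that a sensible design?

**Best answer:** Add cleaved Dcp-1 before you dismiss death. Caspase-3 can light up irradiated discs and still miss the everyday apoptosis you want to compare. Dcp-1 can pick out a band just anterior to the furrow in otherwise blank-looking controls. Try it on your strains first, because that advantage is a visual impression so far, and other people's normal discs range from banded to nearly empty.

Split siblings between Cell Signaling Dcp-1 (Asp216, 1:200) and Caspase-3 (D175, 1:500), since both are rabbit antibodies. Keep your irradiated controls. From confocal maximum projections, calculate the Dcp-1-positive share of the area anterior to the furrow. Hold imaging settings and threshold constant, making sure you capture visible signal and see an increase when death is induced there.

Then verify the signal with optix-GAL4-driven reaper/hid/grim RNAi against the driver alone. That knockdown nearly abolishes baseline signal and gives larger, more variable eyes, so your hypothesis deserves a proper test.

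If only the irradiated discs stain, try TUNEL before moving on. If you confirm a band, compare all four strains using Dcp-1.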